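Species distribution models are meant to reveal where an organism likes to live. Many use habitat scores compiled from several maps, and those scores drop when the maps conflict. A plant growing in hard-to-classify terrain can thus seem to dislike forest, grassland and farmland alike.

Psychologists can be misled when comparing judgements of barely glimpsed characters. If the characters that are best hidden all call for one response, that judgement gains accuracy, probably because invisibility itself becomes a clue. In both fields, a quirk of how cases are detected gets reported as a finding about them.

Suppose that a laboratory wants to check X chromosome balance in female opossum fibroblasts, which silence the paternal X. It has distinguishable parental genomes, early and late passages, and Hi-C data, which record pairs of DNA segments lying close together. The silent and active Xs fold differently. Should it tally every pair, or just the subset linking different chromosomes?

Here too, the items being compared may differ in how readily they register, and whichever registers more easily will look more plentiful. Folding takes the place of map conflict or visibility, with chromosome number as the intended finding.

In mouse fibroblasts, pairs within a chromosome exaggerate the silent X by roughly a tenth to a fifth, probably owing to its folding. Opossums might differ in size or even direction, but a similar excess would suggest extra chromosomes that do not exist. And whereas a psychologist can adjust a character's contrast, this laboratory must choose which data to count.

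The subset is the better starting point. Discard pairs linking the two Xs, identify each end's parent from its own variants, and divide the paternal-to-maternal X ratio by that of the balanced non-sex chromosomes. Do this for every culture, since dividing by a reference line fails if their biases differ. Then sequence ordinary genomic DNA, which should agree if the remedy transfers.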